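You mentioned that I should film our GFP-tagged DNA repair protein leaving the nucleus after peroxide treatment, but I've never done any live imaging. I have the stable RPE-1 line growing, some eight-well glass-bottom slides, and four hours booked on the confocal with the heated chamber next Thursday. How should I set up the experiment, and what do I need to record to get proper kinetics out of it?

Use Thursday as a dose-finding pilot, filming all wells in one run. On Tuesday, seed about 15,000 cells per well for roughly 70% confluence. On Thursday morning, switch to 200 µL of phenol red-free medium without pyruvate, which destroys peroxide. Add 20 mM HEPES if there is no CO2, and 250 nM SiR-DNA, if available, to outline nuclei as GFP leaves.

Have the chamber preheated to 37°C, and let the slide settle for 30 minutes. Use 40x, hardware autofocus, one plane, 512 × 512 pixels and a pinhole around 2 Airy units. Keep laser power minimal, avoid saturation and leave settings fixed.

Run duplicate wells of medium alone and 100, 250 and 500 µM peroxide, with two fields each. Image every two minutes, taking ten minutes of baseline. Gently add 200 µL of warm medium containing freshly diluted 2x peroxide without touching the slide, check focus and film for two hours. If controls also respond, reduce the light.

Save raw files with timestamps and note each well's addition time. In Fiji, measure background-subtracted nuclear, cytoplasmic and whole-cell GFP for about 30 cells per dose. Cytoplasmic signal should rise while the total holds steady. Plot each cell's nuclear/cytoplasmic ratio relative to baseline, extracting lag, half-time and plateau. Score blebbing cells separately, and repeat the best dose on two more days.

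For those repeats, co-express an mCherry-tagged soluble nuclear protein of similar size with no role in repair, since peroxide can also release nuclear proteins nonspecifically. If both leave together, the kinetics aren't specific to your protein, so try a lower dose and compare again.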